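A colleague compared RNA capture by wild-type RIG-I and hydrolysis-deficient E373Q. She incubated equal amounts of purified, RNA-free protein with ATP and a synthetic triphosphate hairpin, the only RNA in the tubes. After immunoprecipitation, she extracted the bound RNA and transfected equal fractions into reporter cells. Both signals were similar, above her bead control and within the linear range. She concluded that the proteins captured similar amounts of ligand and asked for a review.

Her conclusion stands. RNA recovered with E373Q is essentially non-stimulatory when the pulldown comes from infected cells, apparently because abundant host duplexes occupy a protein that cannot release them. Her tubes contained only the hairpin, so nothing could take its place on the protein. She can subtract the bead background, compare the signals directly and report similar capture under these conditions. No correction for competing RNA is needed. The report should describe this as binding to a pure ligand, since it does not establish what either protein captures inside cells.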